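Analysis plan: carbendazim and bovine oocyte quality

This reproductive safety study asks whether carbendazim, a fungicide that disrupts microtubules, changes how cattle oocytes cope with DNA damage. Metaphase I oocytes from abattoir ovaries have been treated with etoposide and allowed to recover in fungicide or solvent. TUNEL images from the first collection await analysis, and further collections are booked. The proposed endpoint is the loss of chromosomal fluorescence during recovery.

Loss of fluorescence will count as repair only when a comet assay supports it. When damaged mouse oocytes recover in nocodazole, their bivalents lose their organisation and can stain more weakly than those of repairing controls despite lasting damage. The same behaviour here would make a harmful exposure appear protective. It is not established for cattle or carbendazim, and the explanation that the labelling enzyme cannot reach the breaks is an inference, so we will test for it.

Groups. Each collection will supply undamaged, freshly damaged and recovered oocytes, with and without fungicide. Every group will be divided between spreads and comets before fixation.

Structure. Before examining intensities, we will record the proportions of cruciform bivalents and of normal SMC3 and SMC4 axes. The decisive group is the one damaged and then recovered in fungicide. Because the disorganisation requires damage together with spindle loss, neither normal fungicide-only chromosomes nor bright staining straight after etoposide will be accepted as validation.

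Damage. Alkaline comets will measure lesions after lysis, independently of enzyme access. They also register single-strand lesions, so any conclusion about double-strand breaks will require neutral comets.

Calculation. For each assay, exposure and collection, we will compute:

Fraction remaining = (recovered − undamaged)/(freshly damaged − undamaged).

Decision. We will conclude that repair improved only if the comet fraction is also lower with fungicide. Weak TUNEL alongside persistent tails and disordered bivalents will be classified as undetected damage.

Supporting checks. We will test whether the fungicide blunts the damage-induced rise in the chromosome-to-pole ratio of phosphorylated MDC1, which would argue against faster repair. A taxol arm will show whether stabilising microtubules better preserves structure.

Existing images. The first collection has no comets. If its dimmer spreads are disorganised, we will report the decrease as probable under-detection and claim neither improved nor impaired repair. Where structure is preserved, TUNEL remains usable.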